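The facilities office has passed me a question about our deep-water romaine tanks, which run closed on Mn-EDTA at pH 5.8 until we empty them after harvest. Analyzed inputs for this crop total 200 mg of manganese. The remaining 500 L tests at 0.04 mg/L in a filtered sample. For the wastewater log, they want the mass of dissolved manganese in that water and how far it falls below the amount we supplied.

Solution analyses show how much manganese is still dissolved, without showing where the rest has gone. That becomes a problem when someone calls the decrease plant uptake, since the crop may hold all of the vanished manganese or under half of it, even with a chelate and stable pH. For an uptake figure, I would want dry weights and tissue concentrations.

This request, though, concerns the dissolved manganese in the spent water, which is exactly what was measured. Whether the remainder is in the romaine or somewhere else changes neither number they need. I can do the ordinary calculation from the records I have.

The dissolved mass is concentration times volume, so 0.04 mg/L × 500 L gives 20 mg. Subtracting that from the 200 mg supplied leaves 180 mg, a decrease of 90%.

I have no reason to order plant digests or adjust either value. My entry will say that the spent solution contains 20 mg of dissolved manganese, which is 180 mg, or 90%, less than the total added during the crop.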